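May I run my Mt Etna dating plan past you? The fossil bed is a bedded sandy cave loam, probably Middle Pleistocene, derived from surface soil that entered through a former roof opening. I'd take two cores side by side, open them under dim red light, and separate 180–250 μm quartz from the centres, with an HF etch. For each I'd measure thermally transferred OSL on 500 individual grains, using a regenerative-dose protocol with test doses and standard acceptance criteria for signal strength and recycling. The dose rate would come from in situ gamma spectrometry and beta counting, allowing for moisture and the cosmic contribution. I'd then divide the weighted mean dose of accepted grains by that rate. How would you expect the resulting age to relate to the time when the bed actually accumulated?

Luminescence dates a grain's last adequate exposure to daylight, so the result depends on whether that exposure shortly preceded deposition in the cave.

Incomplete resetting deserves attention because thermally transferred OSL bleaches slowly, needing weeks or more of daylight. A fall through a roof opening would not be enough. These grains, however, came from surface soil, where burrowing, rain splash and slope wash repeatedly expose them over long periods. The size of any residual also matters. At an illustrative 1–2 Gy per thousand years, a 300,000-year-old bed accumulates 300–600 Gy. A plausible residual, roughly a few to 20 Gy, adds only a few percent. An average of 30–60 Gy would be needed just to equal a typical 10% uncertainty. That is possible after wholesale collapse of deep subsoil, but less likely for a bedded loam supplied from the surface.

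Mixing with older cave sediment or younger intrusive grains could also shift a weighted mean. Preserved bedding argues against substantial disturbance after deposition, and direct entry through the roof offers less opportunity for prolonged underground storage than transport along a stream passage. Only a fraction of the 500 grains will pass acceptance, but a substantial population with very different doses should still appear as excess scatter, a tail or separate components. Those distributions are more informative here than agreement between adjacent cores, which share the same history. Nothing described gives reason to expect such a population.

The age should therefore approximate the time the bed accumulated, within an uncertainty of roughly 10%, with any inherited signal making it only slightly too old. The two cores should agree within error. The weighted mean, preferably calculated as a central age model allowing for overdispersion, is appropriate for the single dose population expected.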